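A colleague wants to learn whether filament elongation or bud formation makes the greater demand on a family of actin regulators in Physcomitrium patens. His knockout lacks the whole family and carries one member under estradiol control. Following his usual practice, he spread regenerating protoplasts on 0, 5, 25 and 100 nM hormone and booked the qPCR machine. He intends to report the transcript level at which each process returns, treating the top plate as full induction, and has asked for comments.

This series may miss both ends of the response. XVE/LexA rescue can run its whole course below 1 nM, with successive states only twofold apart, so all three induced plates could look alike even if the processes have different requirements. Other lines keep responding well beyond 100 nM.

He should replate on 0, 0.02, 0.07, 0.2, 0.4, 0.6, 0.9 and 5 nM, plus 1 µM, with matched solvent and wild-type controls. If 1 µM improves expression or rescue over 5 nM, he should titrate between 1 nM and 1 µM. The low range comes from a single construct for another gene, so he may need to recentre it in twofold steps.

Elongation should be scored at five days, and gametophores at four weeks after transfer to ammonium-free medium at unchanged doses. The report should order the processes by the dose that first restores them, since qPCR may not resolve the lowest treatments. His RNA is still useful: dividing transgene abundance by the summed wild-type family abundance will show whether expression levels off short of normal or overshoots.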